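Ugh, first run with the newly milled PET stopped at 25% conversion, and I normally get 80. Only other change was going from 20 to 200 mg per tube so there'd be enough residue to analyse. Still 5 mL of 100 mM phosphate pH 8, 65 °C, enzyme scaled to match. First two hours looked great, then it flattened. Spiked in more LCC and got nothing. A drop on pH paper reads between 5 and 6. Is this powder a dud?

The powder is probably fine. You ran out of buffer. Each PET repeat unit releases up to two acid equivalents, so 200 mg can give about 2.1 mmol, and your tube holds only 0.5 mmol of phosphate. That runs out at roughly 25% conversion, just where you stalled. LCC is very slow at pH 5 to 6, which is why the spike did nothing.

Next time, put the 200 mg in 50 mL of the same buffer, which restores your usual conditions. If the volume must stay at 5 mL, use 1 M potassium phosphate at pH 8, checking that your enzyme tolerates the salt, or titrate back to pH 8 with NaOH, frequently during the first few hours. Reaching 80% will take up to about 1.7 mmol of base.

You may be able to rescue this tube. Add 1 M NaOH gradually with mixing until it reaches pH 8, probably around 0.5 mL, then add fresh enzyme in case the hot acid damaged the old lot. If digestion restarts, you have your answer, but keep correcting the pH.

Run 20 mg of the new powder in 5 mL alongside. Only if that also falls short would I check it against unmilled PET by DSC, looking for higher crystallinity or a smaller heat capacity step at the glass transition, since warm milling can make amorphous PET more rigid without crystallising it. Before analysing the residue, wash it with pH 8 buffer and then water, so precipitated terephthalic acid doesn't count as PET.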